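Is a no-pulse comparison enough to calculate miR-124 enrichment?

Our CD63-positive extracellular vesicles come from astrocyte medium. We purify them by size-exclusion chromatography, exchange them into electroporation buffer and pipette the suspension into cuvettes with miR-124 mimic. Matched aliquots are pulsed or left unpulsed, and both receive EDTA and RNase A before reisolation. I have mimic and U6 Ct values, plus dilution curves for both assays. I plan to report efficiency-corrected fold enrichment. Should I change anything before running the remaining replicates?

Your plan is appropriate. This comparison runs into trouble when vesicles are held on antibody-coated beads during loading. Those beads retain mimic despite cleanup, pushing the ratio toward one, and they need blocking with poly(A) RNA beforehand. Your column-purified vesicles meet the mimic in free suspension, so that source of background is absent. Leave carrier out, as it can reduce measured loading in free EVs.

Continue in the usual way.

1. Divide each preparation into equal aliquots with the same buffer and mimic concentration.
2. Pulse one and handle the other identically without a pulse. Record the field, which is voltage divided by cuvette gap, along with the pulse duration.
3. Transfer both promptly into EDTA to limit aggregation. A reasonable starting point is 5 mM, followed by 45 minutes on ice, but keep your conditions consistent across replicates.
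4. Give both the same RNase A treatment, reisolate the vesicles and extract their RNA together.
5. Measure mimic and U6. For each target, calculate ΔCt as the unpulsed Ct minus the pulsed Ct.
6. Obtain each amplification factor from E = 10^(−1/slope), using the slope of Ct against log10 input. Perfect doubling gives E = 2.
7. Calculate enrichment as E_mimic^ΔCt_mimic divided by E_U6^ΔCt_U6, and report its spread across independent preparations.

Store paired samples alike, since storage can change the U6 signal. A ratio reproducibly above one means that pulsing increased the mimic surviving digestion, relative to the reference.

As with any EV electroporation, some of that protected RNA could be in aggregates formed by the pulse. Treat an extra pulsed aliquot with detergent plus nuclease before describing it as encapsulated. Cargo enclosed by a membrane should become digestible, whereas signal that persists points to some other form of protection.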